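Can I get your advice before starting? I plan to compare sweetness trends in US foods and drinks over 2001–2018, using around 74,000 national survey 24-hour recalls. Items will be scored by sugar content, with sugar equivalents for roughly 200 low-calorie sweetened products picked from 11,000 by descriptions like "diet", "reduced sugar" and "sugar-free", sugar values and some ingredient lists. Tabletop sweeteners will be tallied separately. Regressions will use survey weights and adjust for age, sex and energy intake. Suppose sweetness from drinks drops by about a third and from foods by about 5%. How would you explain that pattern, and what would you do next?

I'd first ask what could lower this score. Switching from regular to diet soda shouldn't do much, because the sugar equivalents preserve its sweetness. A large fall means fewer sweet drinks, less sweet drinks, or sweetness that the scoring misses.

That last possibility makes me wonder about products containing sucralose or stevia without a "diet" description. If they became more common, I'd mistake some sugar replacement for lost sweetness. But how much would it take? If drinks initially supplied roughly 75 g of sugar equivalents daily, a third is 25 g, or about 240 mL of fully sweet soda for every person every day. The main diet drinks are clearly labelled, so I doubt missed products could supply that much, although they could exaggerate the decline. For foods, 5% is only a few grams, which missed sweeteners or database revisions could plausibly explain.

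I'd also check the denominator if sweetness is expressed per gram of beverage. Plain water moved into the main US recall records in 2005, and including it only from then would create artificial dilution. Using sugar equivalents per day, or excluding plain water throughout, avoids this.

On balance, I'd read the pattern as a real, substantial fall in sweetness from drinks, most likely because people drank less soda and other sweet beverages and more water or unsweetened alternatives, while foods changed little. I wouldn't infer reformulation or a weaker preference for sweetness from this alone. Next I'd split the change by drink category into amount consumed and sweetness per gram, show results with and without energy adjustment, and add tabletop sweeteners back to the total. I'd also rescore ambiguous, commonly consumed products as fully sweet to bound the error. I expect the drinks decline to survive those checks, while I'd describe the food decline as small and less certain.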